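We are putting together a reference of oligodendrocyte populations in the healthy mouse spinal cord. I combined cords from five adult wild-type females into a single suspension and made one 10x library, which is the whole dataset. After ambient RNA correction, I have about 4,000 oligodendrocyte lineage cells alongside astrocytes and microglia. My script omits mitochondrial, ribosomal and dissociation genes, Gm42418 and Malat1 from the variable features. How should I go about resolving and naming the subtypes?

Recluster the oligodendrocyte lineage with the standard workflow and the exclusions you already have. A longer list becomes important when separately prepared mouse libraries are merged. There, Cmss1 and Cdk8 can be high in every cell type of one library and pull its cells into their own clusters, which you would detect by comparing libraries within unrelated cell types. All your cells come from the same library, so that source of separation is absent and there is no such comparison to make.

First, extract the lineage and revisit its quality metrics. Discard damaged cells and likely doublets, particularly those carrying full astrocyte or microglial marker sets. Choose thresholds with care, because RNA content changes as these cells mature.

Second, normalize the subset and recompute its variable genes, since those chosen for the whole cord mostly distinguish major cell types. Apply your script's exclusions to that list and retain roughly 2,000 genes. The count matrix stays complete.

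Third, scale the data and run PCA. Read the leading loadings, select components near the elbow, construct the neighbor graph, and try resolutions from about 0.2 to 1. No batch integration is needed.

Fourth, find markers and name the clusters. Pdgfra and Cspg4 identify precursors, Gpr17 and Bmp4 point to committed precursors, and Mog and Mal mark myelinating cells. Merge neighboring clusters that lack distinguishing markers, and question any defined mainly by low counts or stress genes.

Finally, confirm the subtypes you care about by in situ hybridization in sections from additional mice. Your pool does not record which animal supplied each cell, so present its proportions as a description of this sample.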